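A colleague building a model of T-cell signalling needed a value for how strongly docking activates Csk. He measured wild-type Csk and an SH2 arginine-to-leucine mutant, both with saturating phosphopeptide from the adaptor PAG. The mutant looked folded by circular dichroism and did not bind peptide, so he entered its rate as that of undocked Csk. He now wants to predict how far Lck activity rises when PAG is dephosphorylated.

The weak point is treating the mutant as wild-type enzyme with an empty pocket. The SH2 domain of Csk supports catalysis through contact with the kinase domain, and a pocket substitution might disturb that surface without changing circular dichroism. His undocked rate would then be too low, exaggerating both activation by docking and the predicted Lck response.

For the model, he should measure purified wild-type Csk with and without peptide and use that ratio.

Before the mutant stands in for undocked Csk anywhere else, he should compare ligand-free ¹H-¹⁵N HSQC spectra of the two ¹⁵N-labelled SH2 domains under identical conditions. For each assigned residue, he should calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²], then map vanished peaks and shifts roughly two standard deviations above background onto active Csk. Changes restricted to the pocket would support using the mutant. Changes at the interdomain contact would make it a doubtful substitute, without proving the contact weaker.

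Evidence for this effect is limited to one Fes mutant, so his value may survive, but the prediction should wait for the check.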